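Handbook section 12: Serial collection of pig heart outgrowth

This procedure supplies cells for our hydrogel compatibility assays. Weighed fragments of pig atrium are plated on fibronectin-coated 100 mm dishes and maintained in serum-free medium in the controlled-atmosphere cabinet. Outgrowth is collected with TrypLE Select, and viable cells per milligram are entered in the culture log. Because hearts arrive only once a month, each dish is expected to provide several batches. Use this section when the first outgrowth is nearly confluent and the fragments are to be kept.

Most people would take the cells, wash the dish and add fresh medium. That can give one good batch followed by very poor ones. The enzyme probably removes fibronectin along with the cells, and without serum there may be too little attachment protein for new outgrowth to grip. Renew the coating whenever tissue stays in culture.

1. Aspirate the medium and wash with saline lacking calcium and magnesium, because these ions support adhesion.
2. Apply 1× TrypLE Select at 37°C. Stop when the outgrowth detaches, within roughly seven or eight minutes, to limit enzyme exposure.
3. Dilute the suspension and collect it. Wash out remaining enzyme, pipetting against the wall so the fragments stay put. Washing alone will not restore the surface.
4. **Cover the dish floor and fragments with about 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C.** This matters most, since neither the original coating nor cell-deposited matrix can be trusted after digestion. Alternatively, include 10 µg/mL fibronectin in the fresh medium.
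5. Remove the coating solution, feed with complete serum-free medium and return the dish to incubation so migration can resume.
6. Repeat near confluence, usually in about a week. Check from day two if handling stays at 5% oxygen and 37°C, because regrowth can be faster.

Between collections, look for a widening border of spread cells. If you find clumps and empty plastic, suspect the surface before discarding the tissue. Time-lapse images of cells emerging and turning back support that reading.

This precaution rests on limited experience with human atrial tissue and may not be needed in every setup. To check it for pig, divide tissue from several animals by weight among feeding alone, recoating and supplemented medium. Plan assay supply from the viable cells per milligram and the second-to-first harvest ratios you obtain.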